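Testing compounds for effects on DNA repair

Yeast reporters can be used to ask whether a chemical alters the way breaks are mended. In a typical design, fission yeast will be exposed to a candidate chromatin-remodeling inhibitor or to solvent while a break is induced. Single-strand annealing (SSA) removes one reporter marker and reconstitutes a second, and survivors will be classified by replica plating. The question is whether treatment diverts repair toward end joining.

Sequence a sample of colonies negative for both markers, from treated and solvent cultures alike, before concluding that a compound redirects repair. The precaution comes from the remodeler mutant fft3Δ, in which most or all double negatives from an HO-cut his3+/LEU2 reporter bear the SSA product yet do not grow under selection. An inhibitor need not reproduce this behavior, but if it did, reading those colonies as end joining would credit it with a diversion it never caused.

Take 10–20 double negatives per condition from nonselective agar and purify them by streaking. Read the reconstituted marker and the cleavage site, using parental and marker-positive cells for comparison. A reconstituted marker with the intervening stretch deleted signifies SSA. End joining is recorded only from its junction, and unsuccessful amplifications are left unclassified.

For a representative sample, the SSA estimate is the plate count plus the double-negative count multiplied by the sample's SSA fraction. State a binomial interval for that fraction and account for uninduced background. Judge the compound on this estimate, retaining simple plate scoring for conditions where sequence and growth agree.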